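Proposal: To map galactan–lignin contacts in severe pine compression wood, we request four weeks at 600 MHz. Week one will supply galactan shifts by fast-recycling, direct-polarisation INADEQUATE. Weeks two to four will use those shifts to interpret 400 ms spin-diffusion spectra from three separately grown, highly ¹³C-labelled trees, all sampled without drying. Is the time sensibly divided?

Review: Reviewers commonly object that such maps rest on one specimen, but three independent trees answer that. The weaker point is that everything downstream awaits labels from an experiment suited to freely moving molecules. Where a matrix hinders motion and fixes chains in varied shapes, signals widen, and those labels never arrive.

Unlike its primary-wall counterpart, galactan in even never-dried compression wood is hindered in this way. Week one will leave it partly assigned and confused with cellulose. The long-mixing spectra cannot repair this, since they blend transfer within residues with transfer between polymers. Galactan contacts could be credited to cellulose in all three trees.

Reassign week one to a matched pair of cross-polarisation proton-driven spin diffusion spectra at 30 ms mixing, one of compression wood and one of opposite wood. Subtract the latter's slices from the former's at the C4 positions of 4-linked galactose (78.5 ppm) and terminal galactose (69.5 ppm). Set the initial multiplier from cellulose at 89 ppm, and accept shifts that are insensitive to it. Leave a gap for this analysis, and start the 400 ms series once both differences show full galactose patterns.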